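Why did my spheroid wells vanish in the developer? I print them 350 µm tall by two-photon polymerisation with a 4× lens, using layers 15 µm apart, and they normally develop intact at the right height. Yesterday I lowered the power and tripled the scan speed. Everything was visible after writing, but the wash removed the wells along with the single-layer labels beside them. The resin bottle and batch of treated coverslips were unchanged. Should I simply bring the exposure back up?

Yes, this looks like ordinary underexposure. Resin can change enough to be visible after writing while remaining too lightly crosslinked to withstand the solvent.

There is a similar-looking failure for which more light is the wrong remedy. It arises when individual layers survive development but tall pieces are sliced too coarsely, often because the step was taken from the height of one layer. Those stacks can collapse or disappear despite nominal overlap, and they need their layers brought closer together.

Your labels are the useful clue. They have no joints between layers, yet they washed away too. Also, your 15 µm step already makes good full-height wells under adequate exposure, so there is no reason to start by changing it.

Go back to your earlier power and speed, and confirm that both labels and wells return. If you still want a quicker print, write single layers at increasing powers at the higher speed, develop them, and pick a power comfortably above the survival threshold. Then develop one complete well and check its shape and height before running the batch.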